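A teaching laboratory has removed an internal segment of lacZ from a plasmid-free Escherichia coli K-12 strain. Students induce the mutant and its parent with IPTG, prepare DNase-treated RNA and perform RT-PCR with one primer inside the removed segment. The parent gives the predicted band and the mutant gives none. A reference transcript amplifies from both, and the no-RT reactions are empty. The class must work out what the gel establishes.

Begin with what a band requires, which is a template bearing both primer sites. That template could be the intact gene's RNA, matching RNA from another locus, or contaminating DNA. The blank no-RT reactions exclude detectable DNA, leaving the two RNA sources.

In mammals, the second source matters. A spliced mRNA can be reinserted as a retrocopy, survive deletion of its parent and be transcribed, giving a normal-sized band in a true knockout. Products must then be assigned by sequence or digestion. Here the organism is E. coli K-12, which does not generate such spliced retrocopies and carries lacZ once. That source drops out, so the band reports intact lacZ RNA alone.

The ordinary reasoning therefore holds. Removing a primer site predicts an empty lane. The parental band shows that the primers and induction work, and the reference product shows that the mutant cDNA is usable. The class should conclude that intact lacZ message is undetectable in the mutant. Whether a shortened message persists is a separate question for primers outside the deletion.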